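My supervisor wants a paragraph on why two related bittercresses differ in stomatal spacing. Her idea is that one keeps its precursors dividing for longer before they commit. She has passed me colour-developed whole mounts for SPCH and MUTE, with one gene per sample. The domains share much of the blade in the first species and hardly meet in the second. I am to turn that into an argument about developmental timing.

The argument needs the small overlap to be real. What if the second species simply has its upper SPCH cells spread thinly? A colour reaction could pass over them, and I would be explaining a detection failure as evolution. Good staining in its relative gives no guarantee. There is only modest, qualitative evidence for this effect, so I should check both plants and apply no correction factor.

That means repeating all four gene and species combinations with tyramide detection. Single DIG probes will do for regional overlap. Once samples are hybridized, washed, peroxide-quenched and blocked, they get mouse anti-DIG, anti-mouse peroxidase and Alexa Fluor 488 tyramide, with washes between. Sense controls have to remain clear. They then spend two days in ClearSee with Calcofluor White at 1% before full-length confocal imaging.

For every epidermal cell with clustered speckles, I'll calculate distance from the base over primordium length. I'll plot that against primordium length over mature leaf length to align the species, then repeat without any nondividing petiole. I'll write about timing only if the difference survives.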